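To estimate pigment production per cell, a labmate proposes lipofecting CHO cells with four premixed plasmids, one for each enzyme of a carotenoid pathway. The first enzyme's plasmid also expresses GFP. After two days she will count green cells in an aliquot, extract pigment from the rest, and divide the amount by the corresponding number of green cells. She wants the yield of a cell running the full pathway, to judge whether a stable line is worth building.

Her two numbers arise from potentially different populations: finished pigment requires all four enzymes, whereas green fluorescence reports one plasmid. In A549 cells one day after an unoptimized lipofection, only about a third of expressing cells display all four. The others may be making some products in amounts too small to see, or may have too little of a plasmid in the nucleus. If CHO cells behave similarly, her calculation could substantially understate the yield and discourage a worthwhile project. I would not count on a heavier transfection, which fails to improve the share in A549 cells.

She should first run a four-color version in CHO cells at her two-day harvest, with one reporter per plasmid and 2 µg total DNA per million cells. Single-plasmid controls allow unmixing, and four controls, each omitting one plasmid, define the gates. She should also check that pigment does not interfere with those channels.

If nearly all green cells show the other three colors, her original division can stand. If not, she should sort quadruple-positive cells, extract their pigment, and divide by the number sorted.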